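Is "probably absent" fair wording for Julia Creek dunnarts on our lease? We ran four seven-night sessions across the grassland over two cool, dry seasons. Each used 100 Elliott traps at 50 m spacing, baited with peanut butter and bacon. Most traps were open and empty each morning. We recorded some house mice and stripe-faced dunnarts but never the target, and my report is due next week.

Yes, that wording is fair. A list of other mammals with the target missing is misleading when the method seldom detects the target even where it lives. For this species, that happens with baited, downward-facing white-flash cameras, which may detect it a tenth as often as box traps. You used box traps, and they remained available to catch it, so the concern does not apply.

Report the result as usual, with its detection probability. Take a rough occupied-site rate of one capture per 200 trap-nights as p. With n near 2,800, P = 1 − (1 − p)^n exceeds 99%. Even a quarter of that rate gives about 97%. Those figures support your conclusion, whereas the mice and other dunnarts only show that the traps worked.

The formula assumes constant, independent detection, so it helps that you spread the effort over sessions and years. Experience varies among research groups, so check the rate against regional trapping records and carry its Poisson limits through. Then write "not detected and probably absent during the survey period".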